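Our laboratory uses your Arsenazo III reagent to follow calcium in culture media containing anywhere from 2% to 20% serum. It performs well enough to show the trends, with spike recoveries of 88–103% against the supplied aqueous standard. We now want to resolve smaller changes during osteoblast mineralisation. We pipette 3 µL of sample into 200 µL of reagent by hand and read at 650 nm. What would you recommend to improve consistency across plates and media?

The biggest gain will probably come from replacing the 3 µL transfer, where an error of just 0.15 µL is 5%. Dilute samples and standards 20 µL into 180 µL of calcium-free water, then add 30 µL to 200 µL of reagent. This delivers the same amount of calcium, though you should confirm linearity with the slightly diluted reagent.

- Match the standards to each medium, since protein effects may explain your lower recoveries. Use calcium-free base medium with the same serum lot and percentage, allowing for the serum's own calcium.
- Run triplicates, a full curve and a frozen pooled control on every plate, keeping each time course together.
- Mix well, remove bubbles and read after a fixed interval, such as five minutes.
- Compare cultures with cell-free medium incubated alongside them, which accounts for evaporation and spontaneous precipitation.

To see what limits you, run ten replicates of one medium by both pipetting methods, aiming for a CV of 2% or less. Then compare spike slopes at 2% and 20% serum. If they agree, one curve will serve for all.

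If depletion is still too small to resolve, measure deposited calcium. Rinse the cell layer with calcium-free saline, extract overnight in 0.5 M HCl, and assay diluted extracts against acid-matched standards.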